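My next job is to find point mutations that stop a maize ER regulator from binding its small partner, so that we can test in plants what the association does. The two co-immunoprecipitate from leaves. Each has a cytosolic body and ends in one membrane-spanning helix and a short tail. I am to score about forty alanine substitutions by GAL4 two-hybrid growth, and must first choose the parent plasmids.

A two-hybrid signal between tail-anchored proteins can depend on the anchor region, and can appear selectively with that region intact. If I start from soluble fragments, I may have no wild-type signal to lose, and I could omit the very residues that matter.

So my parent plasmids will encode full-length proteins, with N-terminal GAL4 domains and native stop codons. Before mutating anything, I will compare these with versions ending just before the helix, singly and together, in both orientations, on histidine and adenine selection. Empty vectors and an unrelated tail-anchored ER protein must stay negative. Support for this design comes from few proteins, so this pilot is my check.

If expressed deletions lose the signal, I will narrow the region by trimming from the N-terminus, keeping the anchor and repeating the controls. The substitutions then go into the full-length protein. Each inactive mutant needs expression and localization checks, since a damaged anchor could simply misplace it. If the truncated pair grows, I can concentrate on the cytosolic domains. If nothing grows, I will try split-ubiquitin.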